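When you measure SpyCatcher/SpyTag coupling by SDS-PAGE, it is unsafe to assume that boiling in SDS stops the reaction for good. With SpyCatcher and a tagged virus-like particle, prolonged storage of denatured samples inflates the apparent coupling efficiency, an observation that rests on bench experience rather than published measurements. The isopeptide bond survives boiling and gives the same band shift whenever it forms, so the gel cannot distinguish conjugate made in your reaction from conjugate made afterward.

Check for late coupling with a control in which any conjugate must have formed after boiling.

1. Boil each partner separately in SDS sample buffer, then mix them at the concentrations of a normal gel sample. Boil a sample of a real reaction alongside them.
2. Split both samples. Run one aliquot of each immediately, and run the other after your longest planned storage, at your usual storage temperature.
3. Measure efficiency by densitometry, dividing the conjugate signal by the total signal from the coupled and uncoupled tagged protein.
4. Compare the results. Conjugate that increases with storage means the delay is distorting your measurement. Storage is acceptable when the control stays free of conjugate and the fresh and stored reaction aliquots agree.

The first remedy to try is to have the gel ready and load immediately after heating. Where storage is unavoidable, try quenching with excess SpyTag peptide before adding SDS, then freezing the boiled sample at −80 °C. Those two measures are untested, so compare the stored sample with a freshly run aliquot.

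Coupling requires folded SpyCatcher, and one possible explanation is that some of it refolds in SDS after heating. Immediate loading removes the storage interval whatever the cause.

The effect is known for the original SpyCatcher with SpyTag-bearing norovirus-like particles, and its size and dependence on storage time and temperature are not established. Newer Spy variants, other Tag/Catcher pairs and partners that are not particles are untested, so treat late coupling there as a possibility to check.

By default, run the gel immediately after denaturation, and rely on stored samples only under conditions you have checked against a fresh aliquot.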